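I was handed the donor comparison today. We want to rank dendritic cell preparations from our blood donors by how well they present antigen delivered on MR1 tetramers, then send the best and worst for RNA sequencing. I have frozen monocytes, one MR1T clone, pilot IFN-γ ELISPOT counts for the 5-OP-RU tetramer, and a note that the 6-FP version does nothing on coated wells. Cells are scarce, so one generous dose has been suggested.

The sequencing will only be useful if my ranking reflects 5-OP-RU presentation. That note can't assure me of this, because coated wells involve no uptake. With dendritic cells, a generous dose of 6-FP tetramer may activate the clone too. I could end up sorting donors by a mixture of saturation and unexplained stimulation.

So I'll spend cells first on paired titrations, from 0.01 pM up to the suggested dose. Each preparation gets its own background of dendritic cells and clone without tetramer. I'll draw the 6-FP curve separately and look for a rise at its upper end. That rise is only documented for one clone, so I can't borrow a cutoff.

I need doses where 6-FP sits at background while 5-OP-RU is clearly positive and still climbing, probably near 0.2–1 pM. Every donor will keep matched 6-FP wells at every dose I use.

If the control rises, I'll record where and check it with coated reagent, wells without dendritic cells, and anti-MR1 against isotype across doses. Those concentrations stay out of the ranking.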